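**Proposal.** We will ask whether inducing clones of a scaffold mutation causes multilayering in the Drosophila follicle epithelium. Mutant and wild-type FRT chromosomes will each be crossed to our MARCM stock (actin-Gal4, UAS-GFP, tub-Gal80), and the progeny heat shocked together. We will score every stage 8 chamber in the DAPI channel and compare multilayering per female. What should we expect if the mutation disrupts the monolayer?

**Review.** Heat stress is the obvious objection, but both groups receive it equally.

More interesting is the presence of an identity marker that other cells can share. When such a marker determines what gets measured, outsiders dilute the result, as vessel cells do when sorted with heart-lining cells by common endothelial markers. Here, non-mutant follicle cells can become green from stage 6, probably because Gal4 escapes repression. Penetrance among green cells could thus be understated, and measuring it would require younger chambers or independent genotyping, with controls for marker loss through dissection damage.

Your comparison, however, takes every chamber, groups it by cross and scores it by DAPI. Stray GFP changes neither numerator nor denominator. Expect more multilayered chambers in the mutant cross, and run the experiment as written.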